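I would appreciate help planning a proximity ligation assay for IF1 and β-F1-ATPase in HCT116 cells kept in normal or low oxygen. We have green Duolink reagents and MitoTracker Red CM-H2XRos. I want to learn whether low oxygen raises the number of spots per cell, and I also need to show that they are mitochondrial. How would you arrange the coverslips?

The usual approach is to stain and count the same cells, but that risks an undercount. In bench experience, MitoTracker-loaded samples show fewer spots, by an unknown amount. As a precaution, though it is not proven to give better counts, seed two sets per oxygen level, load only one, and process them together. Count the dye-free set in whole-cell maximum projections, using one threshold from negative controls, and divide spots by nuclei. Let those numbers answer the oxygen question, and use single planes of the stained set to show location.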